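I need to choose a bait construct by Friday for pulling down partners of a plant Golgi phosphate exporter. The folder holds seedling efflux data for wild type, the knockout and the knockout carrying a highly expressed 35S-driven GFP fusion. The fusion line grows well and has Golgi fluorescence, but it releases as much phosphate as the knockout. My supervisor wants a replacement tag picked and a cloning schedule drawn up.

Retagging assumes the bait is broken, and these data cannot show that. An active exporter in large excess can match the knockout's loss, probably because an easily overlooked fraction sits at the cell surface. Healthy plants and Golgi fluorescence are compatible with this, and a new tag under 35S could behave identically.

I will schedule a promoter swap first. I want two or more native-promoter lines in the knockout, with expression verified and efflux compared against both controls. If release is normal, GFP stays, and those lines supply the pull-down material.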